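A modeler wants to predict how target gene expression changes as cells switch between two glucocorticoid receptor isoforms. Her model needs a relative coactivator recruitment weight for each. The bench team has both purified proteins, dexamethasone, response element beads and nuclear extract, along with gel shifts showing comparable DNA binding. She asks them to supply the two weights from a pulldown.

Titrate each isoform through the whole pulldown in twofold steps, and use its lowest input giving near-maximal recovery of a known shared coactivator above the no-receptor control. The reason follows from the signal: net recovery equals retained receptor times recruitment per receptor. Loading more can depress the second term enough to shrink the product, even with spare DNA and unbound receptor removed. Peaks can lie several-fold apart, so equal inputs could reverse the weights. How often this happens is unknown. Divide net recovery by retained receptor at each optimum, and check neighboring doses before modeling these ratios, which are not affinities.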